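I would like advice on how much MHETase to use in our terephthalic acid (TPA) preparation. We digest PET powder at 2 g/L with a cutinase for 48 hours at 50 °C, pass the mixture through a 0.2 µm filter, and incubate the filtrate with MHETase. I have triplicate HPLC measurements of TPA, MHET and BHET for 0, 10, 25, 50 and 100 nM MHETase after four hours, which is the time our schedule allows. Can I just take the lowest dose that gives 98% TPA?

An MHETase dose curve can reflect two opposing effects when the enzyme shares a vessel with PET that is still being digested. It can hinder depolymerization from the outset, while its relief of MHET inhibition arrives late. Conversion may then drop with dose at 24 hours and show an intermediate optimum near 48. Reports on this are mixed, so anyone running both enzymes together should check with time courses against an MHETase-free control.

Your MHETase, however, goes into the filtrate. The plastic has already been removed, so there is no depolymerization left to slow, and your proposed reading is right.

For each dose, calculate purity as moles of TPA divided by the summed moles of TPA, MHET and BHET. That sum should be about the same in every tube, which gives you a routine check on the analysis. Take the lowest dose whose replicates all reach 98% at four hours, and confirm it on your next batch of filtrate, since the starting MHET concentration may vary. Your single endpoint is enough for this decision.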